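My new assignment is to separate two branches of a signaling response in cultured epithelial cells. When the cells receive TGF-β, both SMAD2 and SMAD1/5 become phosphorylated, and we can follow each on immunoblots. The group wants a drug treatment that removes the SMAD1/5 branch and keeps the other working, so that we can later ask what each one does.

Most people would reach for 1 µM LDN-193189, since it eliminates BMP-induced phospho-SMAD1/5. Against TGF-β, however, I should expect a fainter band that persists, perhaps because TGFBR1 can still act on SMAD1/5 docked at inhibited ACVR1. To finish the job, I will pair it with 0.125–0.25 µM SB-431542, which is 40 to 80 times below the dose normally used to shut both branches. That range comes from a few mammary lines, so I will titrate in ours, sampling at the signal's peak, until phospho-SMAD1/5 just reaches baseline and phospho-SMAD2 is barely affected.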